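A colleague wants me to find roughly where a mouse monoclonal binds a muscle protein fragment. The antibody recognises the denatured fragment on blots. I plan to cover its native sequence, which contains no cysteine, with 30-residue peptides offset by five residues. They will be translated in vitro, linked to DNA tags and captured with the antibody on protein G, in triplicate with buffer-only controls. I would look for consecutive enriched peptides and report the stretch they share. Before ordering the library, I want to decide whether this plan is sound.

The trouble I remember with this assay concerns substitution scans. When a cysteine is introduced into a peptide that lacks one, enrichment can fall regardless of where the change sits, and someone may mistake that fall for an antibody contact.

Here I am tiling an unchanged sequence with no cysteine in it. No peptide gains one, either by substitution or as the window moves along the fragment, so that problem cannot arise. I am also locating a region from several overlapping peptides, with no residue being judged from one changed score. A run of enriched overlapping peptides is the right evidence for a linear epitope.

I will calculate Z scores using the buffer-only controls, check that the replicates agree, and order the peptides by their starting positions. Where consecutive peptides are enriched, I will take their shared stretch as the region containing the epitope. I will describe it as a region, since tiling does not say which individual residues are critical.

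The plan is sound, and I will order the library as designed.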